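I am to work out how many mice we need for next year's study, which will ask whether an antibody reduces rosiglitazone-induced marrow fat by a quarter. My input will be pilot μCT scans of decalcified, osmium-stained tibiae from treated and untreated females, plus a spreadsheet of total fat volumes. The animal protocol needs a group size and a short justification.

My calculation rests on a mean and a standard deviation, so I need to know which bones produced them. A tibia with a ruptured proximal cortex reads low for proximal and total fat. Mixing those in would pull down the treated mean and could widen the spread, leaving me asking for the wrong number of animals. I can't take comfort from good distal staining, because ruptured bones show no detectable loss there.

So I'll start with the images, with group names hidden and the faint cortex brought into view, and mark every broken proximal wall, ignoring canals and thin staining. Then I'll count ruptures per group and batch, and compare ruptured with intact bones of the same treatment, above and below the tibia-fibula junction.

For 80% power at a two-sided 5% level, I need roughly 16 × (SD/difference)² usable bones per group, where the difference is a quarter of the treated mean. If no treated bones are intact, this pilot can't supply dependable inputs. Otherwise I'll show the calculation both ways and base the request on the intact bones.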